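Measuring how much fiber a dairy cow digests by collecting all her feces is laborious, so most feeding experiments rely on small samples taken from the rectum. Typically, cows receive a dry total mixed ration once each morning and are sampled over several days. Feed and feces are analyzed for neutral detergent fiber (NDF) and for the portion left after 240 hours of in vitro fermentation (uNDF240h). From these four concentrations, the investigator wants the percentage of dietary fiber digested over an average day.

The most consequential choice is how long after feeding to sample. With dry matter concentrations and uNDF240h as the marker, the calculation is:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]

Marker-rich feces thus yield higher estimates, and the marker follows a daily rhythm. Estimates tend to be lowest 0–4 hours after feed delivery, approach the daily mean at 6–8 hours, and are near their highest at about 12 hours, often staying high overnight. A convenient but poorly chosen hour can shift NDF digestibility by roughly one to three points, however many cows or days are included.

For a single daily sample, choose hour 8. For two, average hours 12 and 24, taking the latter as the next feed arrives. Repeat either schedule over three days. For greater assurance, cover the clock at intervals of two to three hours and pool equal dry weights by cow, which also provides a check on either shortcut.

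This guidance has a narrow basis in hay-fed, tie-stall cows and has not been verified against total collection. With silage, evening or repeated feeding, bunk competition, or early lactation, measure the daily curve first.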